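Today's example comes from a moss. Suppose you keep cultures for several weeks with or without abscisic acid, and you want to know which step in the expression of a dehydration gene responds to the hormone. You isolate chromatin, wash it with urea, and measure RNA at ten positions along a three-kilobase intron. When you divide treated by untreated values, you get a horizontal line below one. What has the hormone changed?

The usual answer is initiation, since faster splicing ought to pull the ratio down most at the 3' end. The flaw is the assumption that everything on washed chromatin is nascent. Excised introns, or lariats, may stay there too. Nascent RNA is richest in 5' sequence, while lariats degraded slowly from the 5' end are richest in 3' sequence. Add them and the slopes can cancel, so faster splicing gives you a horizontal line as well. This is unlikely in typical long mammalian introns, but in moss you must check.

Write the signal at position x as S(x) = F[(L − x)/v + 1/ks + fx/kd]. L is intron length, F is initiation rate, v is elongation speed, ks is processing rate, kd is lariat degradation speed, and f is the fraction of lariats in your sample.

First, tile total RNA, where f is 1, from the same harvest. Calibrate the amplicons and look at the control alone. If it climbs toward the 3' end, kd is below v, and a climbing treated/control ratio suggests faster splicing. If it declines, that very same ratio suggests slower splicing.

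Second, profile polymerase and divide termination-window reads by gene-body reads. The fold change estimates the speed change, provided termination dwell time holds constant.

Third, fit both ratio profiles, with replicate errors, for the changes in F and ks and one chromatin f shared across conditions. Inspect the posteriors and vary your baseline rates.

Fourth, fit total RNA alone and predict chromatin with f at zero. A predicted decline that never appears suggests retention.

Fifth, check the spliced/unspliced ratio, measuring mRNA half-life in both conditions because decay moves it too.

You need steady state and little termination inside the intron, and you should test whether slower lariat degradation explains a rise. Evidence for retention is thin and indirect, so trust the direction of a splicing change more than its size.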